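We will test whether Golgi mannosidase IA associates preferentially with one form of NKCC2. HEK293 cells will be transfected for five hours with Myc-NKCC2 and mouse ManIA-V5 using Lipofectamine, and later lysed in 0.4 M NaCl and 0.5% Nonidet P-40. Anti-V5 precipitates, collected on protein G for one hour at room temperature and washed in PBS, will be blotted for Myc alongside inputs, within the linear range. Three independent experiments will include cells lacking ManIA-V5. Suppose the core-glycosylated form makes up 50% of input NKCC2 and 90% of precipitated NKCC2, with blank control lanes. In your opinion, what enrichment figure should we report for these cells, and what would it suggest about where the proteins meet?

The core-glycosylated share rises from 50% to 90%, a 1.8-fold enrichment, while the mature share falls from 50% to 10%, or 0.2 times its input value. The core-to-mature ratio therefore shifts from 1:1 to 9:1, meaning that a core-glycosylated molecule is nine times as likely to be recovered.

One concern is that overexpressed ManIA-V5 might aggregate with NKCC2 or stick to it nonspecifically. The blank lanes exclude binding to antibody or beads, but not to ManIA itself. Indiscriminate sticking, however, would reproduce the 50:50 input. To explain the result, it would have to favour the immature form ninefold. Immature membrane proteins can be stickier, but 0.4 M salt and detergent discourage weak associations, and the preference matches the known specificity of an enzyme that trims high-mannose glycans. Overexpression may raise the amount recovered, but there is no particular reason to think it creates the preference. Binding at endogenous levels is a separate question from the one asked about these cells.

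Association after lysis is also possible during an hour at room temperature, but dilution works against it, and it seems a less likely source than complexes formed while both proteins occupy the same membranes.

The figure to report is a ninefold preference for core-glycosylated over mature NKCC2, normalised to input, with the 90% and 50% shares stated (a 1.8-fold enrichment of the core fraction). This suggests that the proteins meet early in the secretory pathway, before complex glycans are added, plausibly in the cis-Golgi. Glycoform alone cannot distinguish that site from the ER or intermediate compartment, which would require colocalisation with markers.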